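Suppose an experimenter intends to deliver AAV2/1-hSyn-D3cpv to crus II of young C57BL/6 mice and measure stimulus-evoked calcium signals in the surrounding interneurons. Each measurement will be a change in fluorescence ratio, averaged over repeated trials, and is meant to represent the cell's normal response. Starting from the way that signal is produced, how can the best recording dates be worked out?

A valid signal requires enough indicator and a healthy cell. Call the day expression suffices E, and the last usable day L. Recording must satisfy E ≤ day ≤ L.

Waiting three weeks assumes L is distant. Yet with 35 nL at 1–5 × 10^8 transducing units/µL, E is 3–4 and L is about 6. Axons bleb 2–3 days later, and death follows in another 2–4 days. Day 21 fails the inequality.

Two remedies follow. One is to start at E. The other is to raise L to about 12, by giving 15% D-mannitol in PBS intraperitoneally at 30 mL/kg, 15 minutes before virus, and mounting the window 24 hours later.

Since L rests on how cells look, with functional decline still undated, it needs a margin. Observe the first day of damage, B, in two or three pilot mice on your protocol, taking stacks every 2–3 days from day 3 until three days past your usual finish. If none appears, schedule normally. Otherwise, begin at E and stop 2–3 days before B.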